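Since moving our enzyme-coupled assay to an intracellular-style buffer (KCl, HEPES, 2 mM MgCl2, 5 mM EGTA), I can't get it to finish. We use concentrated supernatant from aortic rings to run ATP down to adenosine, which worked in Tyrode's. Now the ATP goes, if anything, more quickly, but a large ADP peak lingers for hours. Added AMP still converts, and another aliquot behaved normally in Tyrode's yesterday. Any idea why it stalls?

My best bet is that EGTA has removed the calcium your ADPase activity needs. In some mixtures of released nucleotidases, removing calcium while keeping magnesium speeds ATP hydrolysis but blocks ADP hydrolysis, so ADP is made faster and cleared more slowly. This doesn't hold for every preparation, so check it in yours. A crude supernatant may also contain Mg-dependent ATPases that stop at ADP. Your controls suggest that the preparation and the AMP step are fine.

The next possibility is that EGTA has stripped zinc from alkaline phosphatase or an NPP enzyme that was helping to clear ADP, although continued AMP conversion, also zinc dependent, makes that less likely. The switch to potassium or a pH difference comes third. Magnesium shortage is unlikely unless you use millimolar ATP, since EGTA leaves most of it free.

To separate these, use ADP as the substrate, at perhaps 50 µM, and sample at 0, 10, 30 and 60 minutes. Compare Tyrode's, your new buffer, the new buffer without EGTA, and the complete new buffer plus 6 mM CaCl2, which leaves about 1 mM free calcium. Readjust the pH before adding enzyme, because calcium binding to EGTA releases protons. Run ATP separately in the same buffers, but judge the ADP step from the ADP reactions, since NPP enzymes can make AMP directly from ATP and hide a block.

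Rescue by calcium supports the first explanation. If simply omitting EGTA works but adding calcium does not, suspect zinc and try 1 to 10 µM ZnCl2 in chelator-free buffer. If only Tyrode's works, match the pH and replace KCl with NaCl.

If you just need complete conversion, restore calcium, either throughout or as a second step after the part that requires EGTA. Buffering it at a cytosolic 100 nM probably won't be enough. If calcium must stay low throughout, add myokinase, starting around 1 to 5 U/ml. It needs only magnesium and converts two ADP into AMP and ATP, both of which your preparation still handles. Desalt it if it comes in ammonium sulfate, and confirm that a known ATP standard gives the expected adenosine, counting any inosine formed. Potato apyrase is another option, but it also prefers calcium, so test it in your buffer first.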